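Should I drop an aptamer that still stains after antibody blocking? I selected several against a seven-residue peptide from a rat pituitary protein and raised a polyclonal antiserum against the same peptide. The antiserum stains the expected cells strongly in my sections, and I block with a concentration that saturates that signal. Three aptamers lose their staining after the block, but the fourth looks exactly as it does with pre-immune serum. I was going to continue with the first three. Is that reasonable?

Yes. Continue with those three and set the fourth aside as likely off-target.

The time to hesitate is when the peptide is long enough to carry two epitopes. With about 14 residues, the antibodies may all recognise one end while an aptamer binds the other, so staining survives even though it is on the right protein. You would then check whether the aptamer binds peptide captured by those antibodies.

Your peptide has seven residues, which is about the size of a single linear epitope. An antibody sitting on it leaves no realistic room for a folded aptamer. You have also shown that the antiserum saturates its sites in these sections, and the three blocked aptamers show that the procedure works. The ordinary reading therefore holds, and a search for a second site would be a poor use of your time.

Write that the fourth aptamer's staining was not competed by antiserum and probably reflects binding to something else. For the others, blocking supports recognition of the intended sequence. Carry on with their routine validation, including knockout tissue if you can get it.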